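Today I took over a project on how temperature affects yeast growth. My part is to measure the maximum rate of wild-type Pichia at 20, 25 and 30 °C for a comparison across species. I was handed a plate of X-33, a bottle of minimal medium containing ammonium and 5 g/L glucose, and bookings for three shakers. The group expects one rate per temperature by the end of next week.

A quick run would pass off a mutant's sluggish histidine production as the species' temperature response. X-33 is labeled wild type, but its His4 is damaged by C557G, and it shares over 70 further mutations with its parent GS115.

I will therefore get Y-11430 (CBS7435) for the species comparison. If I measure X-33 alongside it, its starters and main cultures both get 40 mg/L L-histidine. At each temperature I will check that 80 mg/L does not steepen the exponential ln(OD) slope, and I will list those rates separately as supplemented X-33.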